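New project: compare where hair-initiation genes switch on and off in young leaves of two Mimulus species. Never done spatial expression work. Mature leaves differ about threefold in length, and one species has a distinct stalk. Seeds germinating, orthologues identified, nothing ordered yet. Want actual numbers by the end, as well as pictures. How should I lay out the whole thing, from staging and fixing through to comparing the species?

I'd use whole-mount HCR fluorescent in situs with a cell wall stain, which gives you countable cells and several genes per leaf. Colorimetric staining is fine for a survey, but it may miss scattered cells beyond the strongest zone, making domains look shorter and less overlapping than they are. Map your boundaries with amplified fluorescence, even when probing one gene at a time. Order probes, amplifiers and buffers now, aiming for about 20 probe pairs per gene, designed for each species. Include a housekeeping positive and a no-probe control.

While seedlings grow, measure one leaf pair daily and note when hairs first appear. Choose four or five stages spanning that window, matched by days since initiation and landmarks, since equal lengths won't mean equal ages.

Pilot one gene first. Vacuum infiltrate with 4% formaldehyde, fix for one to two hours, dehydrate through methanol and ethanol, then rehydrate and lightly digest the walls. Hybridise overnight at 37°C, amplify overnight, clear in ClearSee and stain with Calcofluor. If the signal is weak, try DIG probes with tyramide amplification, alongside sense controls. If probes won't penetrate, use paraffin sections.

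Then take confocal stacks from base to tip, using about eight plants per stage and species and processing both species together. Segment the epidermis in MorphoGraphX and score the fraction of positive cells, expression boundaries and hair density.

Report position in both micrometres and fraction of blade length, treating the stalk separately. Define the blade base beforehand by a shared landmark, such as the lowest lateral vein. Compare boundaries across stages with plants as replicates, and avoid comparing raw brightness, because the probes differ.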